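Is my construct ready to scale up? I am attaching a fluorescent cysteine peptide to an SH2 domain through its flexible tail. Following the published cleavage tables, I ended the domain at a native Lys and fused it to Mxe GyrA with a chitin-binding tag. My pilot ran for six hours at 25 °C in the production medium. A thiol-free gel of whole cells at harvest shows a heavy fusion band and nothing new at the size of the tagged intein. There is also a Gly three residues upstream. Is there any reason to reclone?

Your harvest gel has no free intein band, and that is good reason to keep the Lys.

Junctions ending in Lys, Arg or Gln can hydrolyze inside cells at 25–37 °C, sometimes turning nearly half the fusion into free intein and a fragment that cannot ligate. That risk makes Gly a good first choice for an untested Mxe GyrA junction in a flexible linker. Such a loss would leave an obvious intein band, however. You looked in whole cells, under your production conditions, and found none, so recloning has nothing to rescue.

Carry on as usual. Bind the lysate to chitin without thiols, wash, and cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Check the beads for uncleaved fusion, and confirm that the product is 124 Da heavier than the free acid. Then try a small ligation, as near 1 mM as solubility allows.

Experience with particular residues varies between labs, so repeat the harvest gel on the large batch.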